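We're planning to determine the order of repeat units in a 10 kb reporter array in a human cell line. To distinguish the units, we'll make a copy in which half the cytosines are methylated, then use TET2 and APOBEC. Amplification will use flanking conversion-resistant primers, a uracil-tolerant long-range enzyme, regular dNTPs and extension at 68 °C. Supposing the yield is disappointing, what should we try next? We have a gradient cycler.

With an array, it is natural to blame the repeats, but you are also asking a normal reaction to traverse a long stretch of chemically rewritten DNA. Templates in that state can resist amplification even where the original sequence gave no trouble. Since the reason hasn't been established, a remedy that sounds physically sensible may not work.

Your converted array will be richer in A and T, which makes a run of cooler extensions tempting. If those failed too, you could use up the sample and wrongly decide that the array cannot be recovered in one piece.

Change the nucleotides first. Include 5-methyl-dCTP in the PCR itself, even though the methylated copy has already done its job of making the pattern. This can take a 10 kb converted template from failure to efficient amplification. It might stabilise the duplex, but that is conjecture, and the evidence covers only one region.

Provided your enzyme incorporates it, replace the usual 200 µM dCTP with 100 µM dCTP and 100 µM 5-methyl-dCTP, leaving the other three at 200 µM. Keep a regular reaction beside it and inspect both between 15 and 30 cycles, remembering that methylated products may need stronger denaturation. If the band stays weak, vary the methylated fraction, and only then turn to the temperature gradient.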